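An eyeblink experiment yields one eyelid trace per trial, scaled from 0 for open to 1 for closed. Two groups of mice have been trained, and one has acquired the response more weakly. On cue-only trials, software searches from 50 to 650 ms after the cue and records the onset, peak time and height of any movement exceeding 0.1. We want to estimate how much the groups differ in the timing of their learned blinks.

1. Detections have two sources. Learned blinks have mean latency L and standard deviation s. Small random movements that cross 0.1 have mean R and standard deviation r. If they fall evenly across this window, R is 350 ms and r is 600/√12, or about 173 ms.

2. Let f be the random fraction. The observed mean is (1 − f)L + fR, so the bias is f(R − L).

3. As learned blinks become rarer, f rises. Groups with identical L therefore differ by (f_weak − f_strong)(R − L).

4. Suppose those fractions differ by 0.25. A true onset of 170 ms then appears 45 ms later in the weak group, and a true peak of 290 ms appears 15 ms later. Locating onsets more precisely cannot help, because the wrong events are being timed.

5. The observed variance is (1 − f)s² + fr² + f(1 − f)(R − L)², so the weak group also looks less precise.

6. We cannot see a trial's source, but random movements are mostly small, so amplitude serves as a proxy. Verify this by plotting amplitude against latency in each group, using stable-baseline trials. Estimate the false detection rate from stimulus-free periods.

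7. At equal amplitude, the groups should contain more similar mixtures. This gives the central analysis, fitted to onset and peak in turn:

   `latency ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

8. Equal amplitude must mean the same thing in every animal, which rules out centering within mouse or group. The amplitude ranges must overlap, and a bent relationship calls for a spline.

9. Correcting the mean leaves the extra variance of step 5. Choose a threshold above the small movements, blind to group, and refit. Compare each mouse's standard deviation divided by its mean at both thresholds.

10. A real effect could alter size and timing together, and step 7 would remove part of it. Present adjusted and unadjusted estimates with confidence intervals. A difference remaining among large responses of similar height is evidence about timing itself.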